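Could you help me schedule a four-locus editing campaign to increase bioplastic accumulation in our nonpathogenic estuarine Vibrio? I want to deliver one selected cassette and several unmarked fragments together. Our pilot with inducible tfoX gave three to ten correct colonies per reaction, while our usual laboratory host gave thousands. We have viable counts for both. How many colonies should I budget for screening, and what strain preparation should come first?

Most people would begin by deleting dns to spare the donor DNA, then scale up. However, your cells may be making too little uptake machinery. That machinery needs QstR as well as TfoX, and a plasmid swap tests for a shortage that could change your yield 100-fold.

**First, settle the induction construct.** Clone qstR after tfoX under the same inducible promoter, retaining both genes. Run this beside tfoX alone and empty vector in your isolate and laboratory host. Use replicate reactions with 300 ng of donor bearing each strain's own 3 kb flanks. Plot resistant colonies per viable cell on a log axis, marking blanks as below 1/(viable cells screened).

Your rare, correct colonies make this isolate a good candidate. A large increase would point to limiting QstR. The laboratory host will probably change little, and I would be less hopeful about a strain giving no colonies.

**Second, troubleshoot if yield stays poor.** Read a LuxR-responsive fluorescent reporter at high density. If it is dim, try deleting luxO, then remeasure growth and polymer content because the deletion has wide effects. Leave luxO alone if quorum sensing works. Next, assay competence transcripts with and without inducer. Change hosts if most fail to rise, and investigate Dns if they rise normally.

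**Third, set the screening budget.** Under the best condition, deliver the marker with one unselected edit and genotype the resistant colonies. If a fraction p carries the edit, screening n = ln(0.05)/ln(1 − p) colonies gives a 95% chance of finding at least one. Pilot the full mixture too, because abundant single-marker transformants do not establish multiplex performance.

Keep the schedule provisional until then. Both regulatory fixes rest on very little strain diversity, and whether they outperform dns deletion is unknown.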